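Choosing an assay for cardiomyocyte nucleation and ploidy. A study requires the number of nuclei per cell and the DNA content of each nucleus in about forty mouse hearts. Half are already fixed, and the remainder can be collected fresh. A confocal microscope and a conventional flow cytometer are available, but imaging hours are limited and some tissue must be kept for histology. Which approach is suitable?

I would dissociate fixed tissue into intact cardiomyocytes and measure both features by imaging. This links each nucleus's DNA content to its cell, whereas conventional flow cannot reliably distinguish two diploid nuclei from one tetraploid nucleus in a whole cell. Fix the fresh hearts the same way as the others so that preparation doesn't confound the comparison.

Reserve a transverse slice of each heart for histology and take a consistent ventricular region for dissociation. For formaldehyde-fixed tissue, wash pieces of 1 to 2 mm and rock them in collagenase B and D, at about 1.8 and 2.4 mg/ml, overnight at 37°C. Triturate gently, collect the released cells and redigest the remainder. Pilot this on your longest-fixed sample first, because prolonged fixation reduces yield. Potassium hydroxide dissociation is a fallback, provided DNA staining remains quantitative.

Stain with DAPI and for cardiac troponin T or alpha-actinin, adding N-cadherin if you need to confirm intact cell ends. Score about 300 to 500 cells per heart, blinded. To save hours, count nucleation on any available fluorescence microscope and use automated confocal tiles for ploidy, with a 10x or 20x objective, an open pinhole and a short stack covering whole nuclei. Keep settings constant and avoid saturation. Normalise background-subtracted, integrated DAPI intensity to non-myocyte nuclei on the same slide as your diploid reference, using summed projections. Report the proportion of each cell class, with the heart as the replicate.

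If imaging time is still too short, count nucleation by eye and measure ploidy by flow on isolated PCM1-positive nuclei. This samples thousands of nuclei quickly, but loses their cell of origin and works best on unfixed tissue, so freeze a piece of each fresh heart now. If the fixed hearts are already in paraffin, thick sections with membrane staining are an option, though slow to image. Avoid thin sections for either measurement, since they cut through both cells and nuclei.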